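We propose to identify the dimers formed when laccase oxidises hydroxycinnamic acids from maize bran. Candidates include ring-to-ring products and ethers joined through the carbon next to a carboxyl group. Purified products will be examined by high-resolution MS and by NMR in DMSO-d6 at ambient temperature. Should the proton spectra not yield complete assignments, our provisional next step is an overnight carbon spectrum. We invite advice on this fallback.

The fallback looks for longer under the very conditions that would have left the gaps. That helps when all signals are weak, but much less when interconversion between conformations or hydrogen-bonded states has spread particular lines across the baseline. Both the proton and the carbon at a site can be affected.

Related salvianolic-type acids can lose aromatic and oxymethine signals in DMSO-d6, probably for this reason. Whether these dimers do so is unknown. If they do, an ether with one concealed ring proton could be mistaken for a ring-to-ring product, and the project would misreport the enzyme's coupling products.

Please state that the initial C–H count is a lower limit, and revise the fallback to change the conditions. Where observed C–H and exchangeable protons total less than the formula requires, add a few microlitres of D2O to the same tube and reacquire. Newly visible C–H peaks would show that the first count was incomplete. If signals are still lacking, use the overnight slot for HSQC and HMBC at roughly 328 K, taking carbon shifts from the cross-peaks. Classify each dimer only after its atoms are accounted for.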